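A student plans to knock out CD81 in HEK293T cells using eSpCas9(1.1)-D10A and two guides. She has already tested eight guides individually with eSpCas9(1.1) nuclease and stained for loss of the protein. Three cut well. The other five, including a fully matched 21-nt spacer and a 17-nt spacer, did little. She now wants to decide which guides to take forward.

**Which guides can she discard?**

She can discard none yet. Guides that cut poorly with a high-specificity nuclease, including extended or truncated ones, can work well in a D10A pair.

**How is that possible?**

The nuclease needs both HNH and RuvC, whereas D10A uses only HNH. A strong partner may also compensate. The cause is unsettled, and rescue is not guaranteed.

**How should she choose?**

She should test every opposite-strand, PAM-out pair within roughly 100 bp directly with her nickase, in triplicate, dropping a guide only when all its pairs are clearly outperformed.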